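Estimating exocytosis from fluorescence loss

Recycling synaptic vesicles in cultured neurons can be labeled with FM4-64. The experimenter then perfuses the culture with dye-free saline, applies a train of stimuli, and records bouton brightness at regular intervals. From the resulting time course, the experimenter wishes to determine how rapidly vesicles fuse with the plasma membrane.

A fusion registers only to the extent that dye escapes before endocytosis. Because FM4-64 lingers in membranes even under perfusion, its decay can understate exocytosis, by about twofold if half is recaptured. Therefore, perfuse a β-cyclodextrin scavenger, such as Advasep-7 at around 1 mM, from the wash until stimulation ends. Published experience is inconsistent, so confirm clearance in each preparation. With scavenger present, the rapidly dissociating dye FM2-10 should destain no faster than FM4-64. A remaining gap calls for better clearance before rates are interpreted.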